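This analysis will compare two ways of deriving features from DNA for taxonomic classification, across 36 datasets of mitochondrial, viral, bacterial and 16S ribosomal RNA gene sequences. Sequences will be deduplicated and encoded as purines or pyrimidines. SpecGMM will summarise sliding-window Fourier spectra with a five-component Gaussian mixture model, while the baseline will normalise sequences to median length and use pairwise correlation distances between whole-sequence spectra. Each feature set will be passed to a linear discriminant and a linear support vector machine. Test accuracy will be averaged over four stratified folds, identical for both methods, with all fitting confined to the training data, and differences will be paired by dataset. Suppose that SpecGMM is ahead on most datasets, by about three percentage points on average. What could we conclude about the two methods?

Your comparison holds the sequences, encoding, folds and classifiers constant, and keeps fitting within the training data, so the paired differences should reflect how the features are derived.

One possibility is that linear classifiers happen to suit mixture summaries better than correlation distances. To overturn the ranking, another classifier would have to gain about three points more from the baseline than from SpecGMM. That is possible, but nothing here suggests it. Distances to training sequences already form a nonlinear, kernel-like representation that linear classifiers can use well, so the baseline isn't obviously handicapped. Showing the differences separately for the discriminant and the support vector machine will reveal whether just one drives the result.

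Close relatives will also survive deduplication and fall on both sides of a split, which can raise accuracy. Both methods get the same relatives, however, and a distance-based baseline should benefit at least as much. That limits claims about unfamiliar lineages but is unlikely to create SpecGMM's lead.

You could reasonably conclude that SpecGMM gives modestly better features than this baseline for taxonomic classification with these linear classifiers, winning on most datasets and by about three percentage points on average. Report the paired differences by sequence type to show where the gain lies. The advantage belongs to the method as a whole, since windowing, mixture modelling and avoiding length normalisation all change together, and this comparison doesn't say which contributes most.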